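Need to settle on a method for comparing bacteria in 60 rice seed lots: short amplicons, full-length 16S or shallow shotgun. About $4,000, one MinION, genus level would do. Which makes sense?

I'd use short amplicons and send them out for Illumina sequencing. They give you genus level and offer the easiest way around rice plastid and mitochondrial DNA, which can take over 90% of seed 16S reads. Allow roughly $2,000 to $2,500 for libraries and sequencing, subject to quotes, leaving the rest for extractions and repeats.

1. Grind a fixed pool of about 50 seeds per lot and extract 100 mg with bead beating, since overloading with starch hurts recovery. Treat hulls consistently, and surface sterilize only if you want endophytes.
2. Amplify V5 to V7 with 799F and 1193R carrying your provider's adapter tails, starting at 55 °C annealing and 30 cycles. These primers often avoid plastids. Gel purify the bacterial product, about 400 bp plus tails, away from the larger mitochondrial band.
3. Include a blank per extraction batch, a PCR negative, a mock community and duplicate pools from several lots. Randomize lots across batches, because reagent contaminants matter in seeds.
4. Pilot six lots first, since host removal ranges from nearly complete to poor, even with a clean band. A small MinION run will show the host fraction before you commit.
5. Order paired 250 or 300 base reads, aiming for 50,000 pairs per sample, or more if needed to leave 10,000 after host removal. Analyze with DADA2 and SILVA.

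If the pilot is still mostly rice, add blocking oligos to the first PCR, matched to whichever rice organelles show up and ending in a 3′ C3 spacer to prevent extension. Gains vary and may be small in seeds, so sequence three extracts with and without them, checking host fraction and lost taxa. A pricier fallback is V4 with plastid and mitochondrial PNA blockers, starting around 1 µM each.

Full-length 16S on the MinION is better if you need fast turnaround, expect more batches or later want finer identification. A barcoding kit and two flow cells should roughly fit your budget, but you would need to test blockers with it. Skip shallow shotgun, since nearly all the reads would be rice.

Before grinding, record each lot's age and storage conditions and set aside some intact seed, so you can culture anything interesting later.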